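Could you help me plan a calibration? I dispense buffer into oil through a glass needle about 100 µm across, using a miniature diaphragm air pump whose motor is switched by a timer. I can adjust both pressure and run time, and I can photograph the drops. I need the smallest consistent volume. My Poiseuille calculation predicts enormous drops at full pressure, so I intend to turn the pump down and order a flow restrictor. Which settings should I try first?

Hold off on the restrictor and try the bare needle at full pressure. Your calculation assumes steady pressure, which the needle probably never sees during a brief pulse. The motor must spin up and pressurize the tubing before liquid can pass the capillary threshold, 2γ/R, with γ the interfacial tension and R the meniscus radius. Turning the pump down makes ejection erratic until pulses are long enough to give roughly double the minimum volume.

1. Set maximum pressure and 10 ms, and fire several shots.
2. Photograph them beside a scale and convert each diameter with V = πd³/6.
3. Leave the pressure alone and remove 1–2 ms at a time. When misses appear or the spread widens sharply, return to the last dependable duration.
4. Try longer pulses to locate the upper end of the stable range, then fit volume against time within it, allowing an intercept.
5. Verify your choice on new drops. A standard deviation around 15% is realistic.

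These starting values have limited support and the mechanism is inferred, so repeat the sweep whenever the needle, liquid or pressure changes.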